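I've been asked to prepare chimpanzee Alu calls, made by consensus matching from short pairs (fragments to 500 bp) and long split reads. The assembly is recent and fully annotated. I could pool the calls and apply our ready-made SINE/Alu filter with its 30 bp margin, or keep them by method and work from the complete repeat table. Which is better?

Pooling treats evidence of unequal range alike, and the ready-made filter assumes that only things bearing the target's name can mimic it. Such shortcuts leave distant echoes and close cousins counted as discoveries.

In human data, pairs echo reference Alus hundreds of bases away, and the cousins are 7SL RNA loci, classed as srpRNA. I suspect that chimpanzee calls would be padded out with both.

I'll take the second route. Anything within 200 bp of a 7SLRNA entry goes, whichever method found it. Calls with only pair support go if they're within about 500 bp of an Alu, while uniquely anchored long split reads escape that rule. As I'm borrowing human widths, I'll plot each method's calls against distance to both annotations and check that any excess ends inside my masks.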